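# Periodate, or protease with SDS, can make a biofilm stain darker

Treatments meant to break down an existing biofilm do not always lower its crystal violet signal. In two-day-old biofilms of the salt-tolerant lactic acid bacterium *Tetragenococcus halophilus*, a day with sodium periodate, or with proteinase K from a stock containing 0.5% SDS detergent, gives darker, wider staining and higher absorbance than Tris buffer alone. DNase I from a stock containing the reducing agent DTT lowers staining, even in biofilms grown in 6% salt.

The usual approach is to attack sugars, proteins and DNA separately, then read each drop in staining as a sign that the polymer contributes to the biofilm. That reading breaks down when the signal rises. Crystal violet reports both how much material survives washing and how much dye that material binds. An increase therefore shows neither that the biofilm grew nor that the targeted polymer is absent.

One possible reason for the pattern is that cutting proteins or sugars leaves a looser, still attached layer that takes up more dye, whereas cutting a DNA scaffold releases cells. The increases could instead be reagent artefacts, with SDS binding the dye and periodate fixing cells against washing.

When you plan such an assay:

- Use DNase I to lower staining in this system. Working conditions are 48 hours of static growth in 96-well plates at 30°C, in MRS medium with 6% NaCl, followed by 24 hours with 10 µl of DNase I stock (1 mg/ml in 0.1 M Tris with 1 mM DTT) added directly to each well.
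- Report the result as reduced staining. Untreated biofilm is still growing rapidly during this period, so a drop can mean removal or slower accumulation.
- Give each control the reagent's complete buffer, because Tris alone cannot separate an enzyme's effect from that of SDS or DTT.

To see whether the protease itself raises staining in your assay, compare proteinase K with its identical enzyme-free buffer on one plate. Higher blank-corrected absorbance with the enzyme means that it does.

The pattern isn't established for other strains, doses or salinities, SDS-free protease or biofilms that have stopped growing. Where protease or periodate already lowers staining against a matched control, the usual reading is fine. For a growing *T. halophilus* biofilm under these conditions, choose DNase I to lower the signal. Expect 10 µl of 100 mM periodate, or of 1 mg/ml proteinase K with SDS, to raise it, and do not count that rise alone as extra biofilm.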